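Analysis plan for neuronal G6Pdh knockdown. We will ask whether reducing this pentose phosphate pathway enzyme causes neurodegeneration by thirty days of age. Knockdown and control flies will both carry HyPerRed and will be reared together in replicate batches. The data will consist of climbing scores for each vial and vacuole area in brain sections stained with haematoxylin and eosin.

Both outcomes will be analysed by ordinary comparison with age-matched controls. Weeks of pentose phosphate pathway knockdown can be a concern when the outcome is redox sensor fluorescence, since anecdotal evidence suggests that HyPerRed goes dark in older knockdown neurons while fading less in controls. Our flies carry that sensor, but neither outcome uses its light. Climbing is scored from the animals' movement, and vacuoles are measured in conventionally stained sections.

For climbing, the vial will be the unit of analysis. We will calculate the fraction of flies passing a fixed height within a fixed time and average repeated runs within each vial. For histology, the fly will be the unit. A scorer unaware of genotype will divide total vacuole area by brain area at matched anatomical levels.

We will estimate the difference between genotypes for each outcome, accounting for rearing batch, and report it with a confidence interval. The thirty-day comparison will go ahead as designed, with greater vacuole area read as neurodegeneration and poorer climbing as impaired motor function.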